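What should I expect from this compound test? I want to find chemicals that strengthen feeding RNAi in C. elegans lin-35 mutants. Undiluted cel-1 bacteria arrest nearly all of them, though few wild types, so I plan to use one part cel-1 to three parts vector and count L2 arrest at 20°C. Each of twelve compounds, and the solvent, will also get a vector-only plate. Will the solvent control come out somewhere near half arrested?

Best answer: The usual objection is that a toxic compound could mimic RNAi arrest, but your vector-only plates will expose compounds that stall growth by themselves.

I would question the assumption that a nearly total response has plenty of dose to spare. A count of affected individuals doesn't measure how hard each was hit. If all are just beyond the point at which the outcome switches on, a small reduction brings most of them back together. A large reduction leaves them so far short that even a helpful second treatment changes nothing visible.

That is probably the position of lin-35 animals on cel-1, a clone too feeble to do much in wild type. At 25% RNAi culture, I would expect almost no arrest in your solvent control. A compound that improved silencing moderately could also score zero, and you would list it as inactive.

The dilution you need is likely to be surprisingly small. With 67% cel-1 culture, or two parts to one of vector, lin-35 arrest can already be down to about 5%. Your mixture is nearly threefold weaker than that. The figure rests on limited evidence, so locate the drop under your own conditions.

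Adjust both cultures to the same density, and test 100%, 85%, 75%, 67% and 50% cel-1 on plates containing your solvent. Drop the goal of half arrest, as a control near the floor leaves ample room for a compound to raise it. Use the strongest mixture giving about 5–20%, and seed the compound and solvent plates together from that one mixture.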